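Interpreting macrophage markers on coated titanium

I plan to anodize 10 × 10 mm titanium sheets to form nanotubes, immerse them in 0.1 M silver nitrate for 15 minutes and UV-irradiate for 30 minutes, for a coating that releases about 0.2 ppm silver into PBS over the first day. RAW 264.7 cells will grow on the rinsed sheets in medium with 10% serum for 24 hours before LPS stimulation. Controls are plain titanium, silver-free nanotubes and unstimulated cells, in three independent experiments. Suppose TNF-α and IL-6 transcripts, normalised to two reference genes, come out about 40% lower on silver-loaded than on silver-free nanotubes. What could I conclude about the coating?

My first thought is that silver might simply be harming the cells. Fewer cells would not in itself give this result, because cell number cancels when I normalise to reference genes. The surviving cells would have to be sick enough to lose 40% of their cytokine response relative to those genes. The measured release is roughly 2 µM silver, whereas overt toxicity in serum-containing medium generally takes around ten micromolar or more, as a rough figure. Serum proteins and chloride bind most of the ion, and rinsing removes leftover nitrate salt, so general poisoning seems unlikely at that exposure.

I do have to ask whether the PBS figure carries over. Chloride limits dissolved silver in PBS, while serum can draw more from the surface, and the cells sit directly on the deposits. Total exposure could therefore be higher, but the binding that extracts the extra silver also buffers it. Free silver would need to rise substantially to change my reading. Similar RNA yields and raw reference-gene Ct values, with a live/dead stain on a spare sheet, would show whether that margin holds.

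The other difference is ultraviolet treatment, if the silver-free nanotubes don't receive it. It makes titania more wettable and can alter protein adsorption. That effect fades with storage, and both surfaces spend a day under serum proteins before LPS arrives, so I would expect a smaller contribution. Irradiating the controls too would remove it.

I would conclude that the silver-loaded coating moderately dampens LPS-induced TNF-α and IL-6 transcription in RAW 264.7 cells, beyond any effect of the nanotubes themselves, and that cell loss or general toxicity is an unlikely explanation. I would keep the claim at that level, since secreted cytokines, the signalling mechanism and effects on osteoclasts or implants would each need their own measurements.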